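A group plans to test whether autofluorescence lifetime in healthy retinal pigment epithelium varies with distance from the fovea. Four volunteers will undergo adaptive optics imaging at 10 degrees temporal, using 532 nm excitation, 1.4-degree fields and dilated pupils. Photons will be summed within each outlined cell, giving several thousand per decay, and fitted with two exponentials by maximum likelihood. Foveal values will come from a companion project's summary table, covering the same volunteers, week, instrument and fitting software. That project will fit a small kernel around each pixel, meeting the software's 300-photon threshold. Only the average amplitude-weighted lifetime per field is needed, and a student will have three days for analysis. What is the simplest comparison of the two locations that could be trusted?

Can I simply subtract the tabulated foveal values from the temporal ones? The volunteers, week, instrument and software match, so I need to ask what else changes with location.

Could the optics or illumination mislead me? Macular pigment absorbs little at 532 nm, confocal detection rejects most lens fluorescence, and dilation is unlikely to favour either site. Bleaching photopigment mainly changes transmission rather than decay. A greater melanin contribution at the fovea would be part of the biology being measured.

Is summing photons harmless, then? Here the locations differ, with several thousand photons per temporal decay and perhaps only 300 per foveal one. Two exponentials are poorly constrained at a few hundred photons, and even maximum likelihood is biased at finite counts. The amplitude-weighted lifetime is especially sensitive to the short component, which is hard to separate from the instrument response. Outlining cells also weights the tissue differently from averaging pixels. Identical tissue could therefore give different answers, although findings on whether pooling shifts the lifetime vary between labs.

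Won't averaging over the field fix that? It reduces scatter but preserves bias, which could recur in all four volunteers and resemble a consistent eccentricity effect.

What can a student do in three days? Refitting the fovea by cell would require raw data and more outlining, and only a table is promised. The temporal photons will be in hand, however, and pixelwise fitting needs no outlines.

I would therefore fit the temporal fields by the companion's kernel method, copying its threshold, fit settings and averaging, and report the four paired differences. My one precaution is to obtain its typical photons per kernel and match them, by thinning photons or adjusting the kernel, since a shared threshold does not ensure similar counts. I am fairly confident this removes the main analytical bias, though I cannot predict its size, and four volunteers will support only a preliminary difference between these two sites.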